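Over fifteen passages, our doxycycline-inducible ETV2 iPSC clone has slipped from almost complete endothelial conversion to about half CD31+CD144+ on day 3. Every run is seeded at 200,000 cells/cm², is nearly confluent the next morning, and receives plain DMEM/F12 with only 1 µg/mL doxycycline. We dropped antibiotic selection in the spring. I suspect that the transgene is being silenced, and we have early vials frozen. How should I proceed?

The fraction of cells that ETV2 converts reflects the induction medium as well as the transgene. A sound clone can exceed 90% in plain DMEM/F12 yet manage only about a third in LaSR, which is based on Advanced DMEM/F12. Added insulin and sparse seeding also hurt. Blaming silencing is therefore premature when cultures are thin or supplemented.

Yours are nearly confluent and receive nothing but basal medium and doxycycline. Those causes are absent, and a decline after stopping selection fits silencing. Follow it up in the ordinary way.

1. Thaw an early vial and maintain it under the established antibiotic selection. Test both stocks for mycoplasma and prepare fresh doxycycline.
2. Once the thawed cells have recovered, seed both stocks as single cells at 200,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. Include spare wells for staining and uninduced controls.
3. The next day, start your existing three-day induction. Some cell loss is normal, so resist adding supplements.
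4. After about a day of doxycycline, stain the spare wells for ETV2. A larger ETV2-negative population in the late stock supports loss of transgene expression. Genomic qPCR can help distinguish silencing from loss of copies.
5. On day 3, measure CD31 and CD144 by flow cytometry. Look also for colony-like aggregates, which indicate incomplete conversion.
6. If the early stock performs well, bank its uninduced cells and retire the late stock. If both express ETV2 poorly, derive a new clone.
7. Recover numbers from good inductions by replating at about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Laboratories do not all agree on the best induction medium. Use the early stock to verify that yours still works, with an mTeSR well beside it for comparison.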